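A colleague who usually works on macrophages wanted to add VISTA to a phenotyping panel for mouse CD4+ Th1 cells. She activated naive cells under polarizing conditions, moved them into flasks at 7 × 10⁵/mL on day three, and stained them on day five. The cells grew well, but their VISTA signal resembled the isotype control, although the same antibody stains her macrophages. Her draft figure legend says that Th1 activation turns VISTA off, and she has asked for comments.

The legend goes further than the experiment allows, because the cells were both activated and diluted before anyone stained them. In mouse CD8+ cells, activation is compatible with lasting VISTA expression, yet reseeding below about 3 million per mL clears it from the surface within a day. Kept dense, those cells stay positive for at least three days. That knowledge comes from one laboratory and has not been established for CD4+ cells, so she needs to test it directly.

First, she should repeat the polarization and stain on day three, before splitting, with an isotype or knockout control. This shows whether there is any VISTA to lose.

Second, and most importantly, she should reseed that one batch at 0.5, 1, 2, 3 and 5 million live cells per mL. A 96-well plate with 200 µL per well is a sensible start, giving 600,000 cells per well at 3 million per mL. Cytokine concentrations should be the same throughout, and her original flask condition should run alongside.

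Third, she should follow viability and medium color, feeding by withdrawing some medium and adding back an equal amount. Any washed cells must return to their assigned density.

Fourth, she should stain after 24 hours and again on day five, straight from the wells.

If only the crowded wells stay positive, the split explains her result. She should then phenotype at the lowest density that preserves staining and viability, using it for every subset she compares. To move to larger vessels, she should also match cells per cm², which is concentration multiplied by volume and divided by growth area, since the role of contact is unknown.

If healthy cells are negative at every density, dilution becomes an unlikely explanation, and she can report that VISTA was undetectable under these conditions. Claiming that it was turned off also requires a positive stain of the starting cells.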